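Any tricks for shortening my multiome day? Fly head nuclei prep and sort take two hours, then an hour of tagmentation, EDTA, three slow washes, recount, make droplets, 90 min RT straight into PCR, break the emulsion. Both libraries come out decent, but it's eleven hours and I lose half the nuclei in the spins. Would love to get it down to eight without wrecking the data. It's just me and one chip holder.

Your best savings are cutting three washes to one, if ATAC quality holds, and leaving the emulsion break until morning. Together with a tighter prep, that should bring you close to eight hours and recover more nuclei.

- Replace the washes with one large dilution, saving perhaps 40 minutes. After EDTA, dilute to about 1.5 mL in cold wash buffer with 1% BSA and RNase inhibitor. Spin at 500 to 1,000 g for 10 minutes in a swinging bucket, using a BSA-coated tube, since tiny fly nuclei pellet poorly. Leave about 10 µL and calculate the EDTA carryover, aiming below 0.1 mM in droplets to spare the magnesium.

- Fewer washes leave more Tn5, which the RT magnesium can probably reactivate despite the EDTA stop, and more free adapters that can prime. To limit off-peak background, try 1 µM unamplifiable duplex decoy DNA to soak up Tn5 and 0.5 µM 3′-blocked oligo complementary to the adapter in your master mix (final droplet concentrations).

- Go home once RT and PCR are running, with a 4 to 10 °C hold. This takes the whole program out of your day and is the biggest win if you currently wait. Check a cycled emulsion for overnight merging first. If it's unstable, break it that evening and freeze the aqueous phase before cleanup.

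- Try 30 minutes of tagmentation, which is standard for bulk ATAC, though it may cost some fragments.

- Save another 20 to 30 minutes by aliquoting buffers the day before, setting up the chip during tagmentation and sorting only what you need. Keep the recount, because better recovery will change your loading.

I'd keep the sort, since head debris and pigment cause background and clogs. Leave RT at 90 minutes too, as shortening an unattended step gains you little.

Test the wash first by splitting one prep between the old method and the single wash with and without the additives, making droplets back to back. The additives may not fully replace washing, and the blocker could interfere with your barcoding primers. Compare recovery, genes, unique fragments, fraction of reads in peaks and TSS enrichment at matched depth, accepting perhaps a 10% loss in complexity. If both libraries weaken or background rises despite the additives, restore a second wash. Test shorter tagmentation on the following run.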